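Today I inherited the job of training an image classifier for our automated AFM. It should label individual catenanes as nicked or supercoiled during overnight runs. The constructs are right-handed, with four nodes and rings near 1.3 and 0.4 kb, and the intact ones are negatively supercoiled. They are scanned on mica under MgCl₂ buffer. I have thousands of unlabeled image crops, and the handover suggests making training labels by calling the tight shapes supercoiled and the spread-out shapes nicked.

That labeling assumes plectonemes survive landing. With magnesium, I should expect most to disappear as writhe turns into twist. I also have to account for the link, which induces positive writhe in the big ring. Once nicked, that ring can curl into a loop encircled by the small one, pulling the crossings together. Negative supercoiling fights the curl. So the suggested labels could be largely backwards, and the classifier would reproduce them while scoring well.

I need labels from known samples. I'll prepare nicked and supercoiled catenanes, verify them on a gel, and scan them alongside unlinked plasmids in both states. If the supercoiled plasmids keep few crossings, I expect more clustering among the nicked catenanes.

I'll have the software count crossing regions and their branches, then assign open, taut, bow-tie, clustered or unclassified shapes before any tracing filter discards the crowded ones. Since both states can adopt similar shapes, I'll report population fractions. The mechanism is plausible but unconfirmed, so any new construct or surface gets fresh standards.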